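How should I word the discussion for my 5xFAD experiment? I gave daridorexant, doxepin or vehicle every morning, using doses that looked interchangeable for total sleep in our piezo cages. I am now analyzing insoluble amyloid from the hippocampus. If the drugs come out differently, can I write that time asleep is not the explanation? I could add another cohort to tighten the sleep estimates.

You cannot write that yet, and those extra mice would be better used for EEG/EMG. Your cages judge sleep by movement and breathing, so a mouse that doxepin has left calm but awake may be credited with sleeping. The daridorexant group could really be sleeping longer. Another piezo cohort would simply repeat the error.

Run electrodes and piezo simultaneously under all three treatments, with your usual morning doses. If you reuse animals, rotate the order and wash out between treatments. Score the stages hourly, keeping day and night apart. Work out how far piezo exceeds EEG under each drug, subtract the corresponding excess under vehicle, and deduct the remainder from that drug's apparent gain. Too little is known to look this number up.

The deciding comparison is daridorexant against doxepin on EEG total and NREM sleep. If the confidence intervals allow a gap that is large relative to the gain, retitrate using EEG. For now, write that piezo estimates were similar and that sleep amount, sleep structure and direct drug actions remain candidates.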